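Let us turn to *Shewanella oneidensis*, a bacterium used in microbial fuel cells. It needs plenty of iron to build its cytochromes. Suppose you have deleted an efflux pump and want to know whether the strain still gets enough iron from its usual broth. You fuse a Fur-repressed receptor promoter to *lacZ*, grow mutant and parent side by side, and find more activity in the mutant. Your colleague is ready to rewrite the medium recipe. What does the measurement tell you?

So far, it tells you that one promoter is more active. To see why I stop there, consider *Vibrio cholerae*. When it loses RND efflux in LB, the Fur target *hutA* goes up, yet other Fur targets stay put. The responsible regulator is CpxR, which responds to envelope stress, apparently caused by trapped siderophore.

You might suggest adding iron to see whether the signal drops. But iron also turns off Cpx in those cells, and so does eliminating siderophore synthesis. A result that both explanations predict cannot help you choose between them.

That evidence is narrow, and we cannot assume *Shewanella* has the same wiring. Begin by establishing which other regulators act on your promoter. Suppose Cpx is a candidate.

Now make the two comparisons that carry the argument. First, choose about three more Fur targets in different operons, assay them under identical conditions, and divide each mutant value by the parent value. A cell short of iron should raise them together. Second, delete *cpxR* from both strains and calculate those ratios again. Run a validated Cpx reporter alongside, so you know whether the pathway is active.

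Next, show that your reporters work. Start with about 130 micromolar dipyridyl for an hour, with and without equimolar iron, and adjust for your organism. Include the *cpxR* deletions, since a chelator can trigger Cpx too.

Finally, follow growth in low and supplemented iron, with siderophore synthesis intact or removed. If a struggling mutant recovers when it stops making siderophore, suspect that the retained compound was harming it.

What do you tell your colleague? Several targets elevated without CpxR support Fur derepression, so the recipe deserves attention. One elevated target that depends on CpxR gives no evidence of iron limitation in this broth. It still leaves open other media, and local iron loss from respiratory proteins.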